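Dear colleague,

Glance at a bacterial culture's early heat output and you might declare a toxic metal harmless. Later metabolic phases can be more sensitive, and even within one phase, a higher maximal rate can offset poorer apparent nutrient affinity. Any number built from several parts can sit still while they move. That brings me to your plan.

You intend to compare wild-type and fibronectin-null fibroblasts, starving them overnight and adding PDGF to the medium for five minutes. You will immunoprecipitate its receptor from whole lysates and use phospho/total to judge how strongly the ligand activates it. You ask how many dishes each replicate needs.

Your ratio is also a composite, open to dilution and cancellation. Internal receptors, like an insensitive growth phase, contribute no response, while surface abundance and activation can offset each other as rate and affinity do. Matrix loss can shift surface levels without altering totals. If fewer receptors are exposed, you will understate their activation. For fibronectin that is only a suspicion, so budget for testing it.

Allow seven dishes per replicate: vehicle, ligand and an unstimulated labelling dish for each genotype, plus an extra no-biotin control. Label intact cells with membrane-impermeable biotin, quench, lyse and capture on streptavidin. Relative to wild type, express phospho/total as R, input receptor as T, and captured receptor over a surface loading control as S. Calculate R × T/S within each replicate, and report it beside R and S.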